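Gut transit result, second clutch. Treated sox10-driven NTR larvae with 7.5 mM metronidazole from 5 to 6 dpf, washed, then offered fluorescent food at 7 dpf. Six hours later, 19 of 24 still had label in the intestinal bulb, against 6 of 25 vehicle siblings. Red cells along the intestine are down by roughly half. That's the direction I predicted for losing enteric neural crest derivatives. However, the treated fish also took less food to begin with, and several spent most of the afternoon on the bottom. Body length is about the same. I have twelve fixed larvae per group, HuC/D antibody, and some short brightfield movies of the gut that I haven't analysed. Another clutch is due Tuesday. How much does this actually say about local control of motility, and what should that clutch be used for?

It says little about local control yet. Retention is clearly higher, 79% against 24%, but my best bet is that general sickness contributes substantially. The sox10 driver can also hit oligodendrocytes, Schwann cells and the ear, which could explain lying on the bottom, and smaller meals can themselves change transit. Vehicle siblings also leave a direct metronidazole effect untested.

Before Tuesday, I should stain the twelve larvae per group for HuC/D and count neurons blind in fixed lengths of proximal, middle and distal gut. Half the red cells need not mean half the neurons, since differentiating neurons turn sox10 down. I'll also make kymographs from the movies for contraction frequency, speed and distance travelled, though clips of only a minute or two may contain too few waves. Fewer neurons with broken propagation would support a local defect. Normal counts and waves would point towards intake or sickness.

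Tuesday's clutch should go to measuring motility directly in unfed larvae, which removes the meal confound. I'll use NTR-positive and negative siblings, each with drug or vehicle, on the same schedule, aiming for 15 per group. At 7 dpf I'll film each for ten minutes at one or two frames per second, at 28°C with identical mounting and anaesthesia, alternating groups. Scoring swimming, swim bladder inflation and heart rate first, then fixing individually for HuC/D, will show whether motility tracks neuron loss or poor condition.

Spare larvae can test 5 mM for a dose that preserves swimming. Any repeat transit assay should include only fish with similarly filled bulbs straight after feeding, moved to food-free medium and scored against their own starting signal.

Disrupted waves in otherwise vigorous fish would make a reasonable case for local control. If sickness and motility remain inseparable, I'll image isolated guts or laser ablate a short stretch of enteric neurons, with ret mutants as an independent comparison.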